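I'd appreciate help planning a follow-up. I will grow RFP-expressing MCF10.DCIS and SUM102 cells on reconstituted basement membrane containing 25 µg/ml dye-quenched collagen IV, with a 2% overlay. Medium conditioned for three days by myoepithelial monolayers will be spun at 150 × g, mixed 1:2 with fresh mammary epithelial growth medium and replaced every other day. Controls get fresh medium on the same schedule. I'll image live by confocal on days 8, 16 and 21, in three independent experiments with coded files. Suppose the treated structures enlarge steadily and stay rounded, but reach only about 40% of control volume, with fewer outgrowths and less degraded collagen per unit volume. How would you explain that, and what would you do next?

If this result misled me, I would suspect the conditioning step, since fresh-medium controls cannot reveal what three days of prior use does. Could spent medium simply be killing the cells? To explain everything, death would have to remove much of the population while leaving rounded structures that enlarge for three weeks. Some increased turnover is possible, but steady growth argues against gross toxicity, and cell loss alone would not readily explain less proteolysis per unit volume.

Could the cells be underfed? Reaching 40% of control volume means only about 1.3 fewer doublings, so modest slowing would suffice. However, two-thirds of the mixture is fresh and it is replaced every other day, so even a completely exhausted nutrient stays at roughly 67% of normal. I doubt that explains both the restrained growth and the reduced invasion.

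I would therefore read this as soluble myoepithelial factors suppressing growth, invasive outgrowth and collagen IV degradation, without requiring cell contact. Next I would profile the conditioned medium, prioritising protease inhibitors such as PAI-1, TIMPs and maspin, then test candidates by immunodepletion and add-back. Alongside that, I would use EdU and cleaved caspase-3 staining to apportion the volume difference, and fibroblast-conditioned medium to test cell-type specificity.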